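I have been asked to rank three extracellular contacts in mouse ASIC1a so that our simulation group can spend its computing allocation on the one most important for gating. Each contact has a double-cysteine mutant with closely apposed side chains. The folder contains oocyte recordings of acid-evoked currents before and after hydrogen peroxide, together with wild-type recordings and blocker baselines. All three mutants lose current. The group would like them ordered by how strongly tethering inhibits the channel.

My ranking will only hold if each loss comes from tethering. Peroxide can also knock down current by attacking a lone engineered cysteine, in a way DTT does not undo. That damage could differ at each of my six positions, and wild type carries none of them. The apparent winner might just contain the most vulnerable thiol.

So I need the six single mutants, and each pair will go through every treatment beside its two singles and wild type.

I will begin with 10 mM DTT alone for two to five minutes. If only a double responds, it is probably partly bonded already, and I should reduce and wash it before trying to link it.

The most useful new measurement comes next. Fresh oocytes get 1 µM copper sulfate for about 40 seconds, a wash, and one minute of 10 mM DTT. So mild an exposure can join a pair without inhibiting its controls. The evidence comes from just one ENaC pair, however, so I will try wild-type ASIC1a first. I want a change peculiar to the double that persists through washing and disappears with DTT.

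Separate oocytes get three minutes of 0.045% peroxide, one of wash and two of DTT. Extra loss in a single that fails to recover will flag side oxidation.

For each reagent, R is blocker-sensitive current after treatment over that before. If the cysteines act independently, the unlinked expectation is R_single1 × R_single2 / R_wildtype, and the tether's inhibition is 1 − R_double / R_expected. Because damage and linking compete for thiols, I will check large corrections against the second reagent.

Each contact gets ranked using whichever reagent leaves its controls quietest. I will tell the simulators that these are whole-cell effects, which also depend on how completely each pair links, and that DTT reversal cannot distinguish a disulfide from a copper bridge.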